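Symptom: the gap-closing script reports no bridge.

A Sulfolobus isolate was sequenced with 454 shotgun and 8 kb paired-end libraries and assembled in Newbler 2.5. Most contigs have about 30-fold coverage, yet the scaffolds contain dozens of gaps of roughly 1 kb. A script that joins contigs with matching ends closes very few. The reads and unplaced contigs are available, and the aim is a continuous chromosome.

Likely cause: the missing pieces are repeats collapsed into shared contigs. A repeat contig's tip often continues into the flank of one copy, so end matching fails at the other copies.

Fix:

1. Search the gap-facing 1,000 bases of each flank against all contigs with BLASTN on both strands. Start with identity above 95% and an E-value below 1e-10, scoring only the aligned segment.
2. Keep correctly oriented hits that extend into the gap, even if the repeat's tip is unaligned. Here, 150-fold coverage suggests five copies.
3. Search onward until the sides meet, allowing repeats to be reused.
4. Cut off each disagreeing repeat tip, retain the unique flank, and only then merge, counting overlaps once. An untrimmed merge imports sequence from another locus, and concatenation can duplicate hundreds of bases.

Check: no tip-length limit is established, so inspect each alignment and see whether the tip matches another gap's flank. Compare fill lengths with gap estimates, remap pairs, and revisit joins below about fivefold depth. Unsequenced regions need new data.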